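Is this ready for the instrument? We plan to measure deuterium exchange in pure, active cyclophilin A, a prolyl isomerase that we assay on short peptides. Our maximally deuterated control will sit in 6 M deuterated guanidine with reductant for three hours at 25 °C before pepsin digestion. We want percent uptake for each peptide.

An active enzyme facing a long incubation makes me ask what could change, since samples can lose their original form while standing. Even refrigerated protein pairs can separate into a mixture that no longer crystallises.

Prolyl oligopeptidase, another enzyme acting on short proline-containing peptides, can cut itself under your conditions. It needs one control with inhibitor to protect vulnerable peptides, and one without to reveal the catalytic peptide. That problem requires peptide-bond cleavage, however, and your isomerase only rotates the bond. For nonproteolytic proteins, the standard recipe is appropriate.

Proceed with your one control. Match its deuterium fraction to the labelling reactions and quench everything alike at pH 2.5. Then divide each peptide's mass gain by its gain in the control and multiply by 100.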